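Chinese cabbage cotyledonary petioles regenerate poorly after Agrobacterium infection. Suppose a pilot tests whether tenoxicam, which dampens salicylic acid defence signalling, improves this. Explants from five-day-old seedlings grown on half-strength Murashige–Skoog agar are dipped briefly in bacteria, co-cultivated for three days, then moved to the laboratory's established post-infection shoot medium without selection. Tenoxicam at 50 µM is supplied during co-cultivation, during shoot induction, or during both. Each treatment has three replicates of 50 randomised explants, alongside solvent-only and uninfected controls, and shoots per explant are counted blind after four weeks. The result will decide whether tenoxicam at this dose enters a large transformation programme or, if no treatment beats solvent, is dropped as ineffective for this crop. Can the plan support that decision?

I need a positive result to be believable and a negative one to justify dropping the compound. Randomisation, blind counting and solvent controls cover bias and vehicle effects. With 150 explants per treatment, I should see a gain large enough to matter, though three replicates could miss a small one. Uninfected explants show how much regeneration infection costs, and the established medium makes the comparison relevant. A single dose is acceptable as long as the verdict stays at 50 µM.

Without selection, I am counting all shoots, transformed or not. That suits the regeneration problem, although a winner would not yet have shown that it yields more transgenic plants.

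The negative verdict also needs tenoxicam to have been present when it could help. The three schedules look exhaustive, but when does each begin? The seedlings grow without it, and the explants are cut and dipped without it. Even the earliest treatment arrives after wounding and bacterial contact, and must then diffuse from the medium into the tissue. Defence responses begin within minutes to hours, at the very cut surface that has to regenerate.

Could three days of co-cultivation make up for that? It could if the harm depends on sustained salicylic acid signalling. But if the tissue's existing defence state or its first response sets the outcome, later inhibition may achieve little. Nothing here tells me which applies. All three arms could therefore fail for one shared reason, while the same dose given beforehand would work. Testing that is cheap, since the seedlings already spend five days on agar.

As written, the plan can identify a useful schedule but cannot support dropping tenoxicam for the crop. I would add an arm with 50 µM in the seedling medium, continued through co-cultivation, with its own matched solvent control, and drop this dose only if that also fails.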